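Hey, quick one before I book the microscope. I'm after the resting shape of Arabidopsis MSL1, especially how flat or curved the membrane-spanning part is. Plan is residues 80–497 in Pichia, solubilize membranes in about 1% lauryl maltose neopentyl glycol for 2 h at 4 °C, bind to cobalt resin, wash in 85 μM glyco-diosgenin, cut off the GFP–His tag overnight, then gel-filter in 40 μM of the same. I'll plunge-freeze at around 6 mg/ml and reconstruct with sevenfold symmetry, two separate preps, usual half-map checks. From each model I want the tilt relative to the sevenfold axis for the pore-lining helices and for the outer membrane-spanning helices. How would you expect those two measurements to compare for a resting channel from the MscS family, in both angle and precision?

I start from how this family is built. The pore-lining helices pack closely around the sevenfold axis and connect directly to the rigid soluble cage, while the outer helices splay away with fewer protein contacts. That should make the outer ones both more tilted and more mobile.

My main hesitation is whether replacing the membrane with detergent could create the curvature you want to measure, since MscS relatives respond to lipids in the pockets between their helices. To reverse the comparison, though, detergent would have to move helices by tens of degrees or push the channel out of its resting state. These are mild detergents that often leave tightly bound lipids in place, there is no applied tension, and contacts between seven subunits constrain the shape. I think modest shifts at the periphery are much likelier than wholesale distortion. An expanded pore would make me reconsider, and nanodiscs could test the exact curvature later, but I wouldn't delay for that.

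I also wonder about symmetry averaging. Sevenfold symmetry suits the core, but independently moving outer helices will blur, and agreement between half-maps won't reveal their full range of motion. That should widen the uncertainty on their tilt without erasing a large difference.

So I'd book the microscope. I expect the pore-lining helices to lie fairly close to the axis, roughly 10–25°, and the outer helices to lean substantially more, roughly 30–50° or beyond, giving a curved, bowl-like membrane region around a narrow pore. As rough estimates, the pore tilt should reproduce within 1–2° between preps, and the outer tilts within about 5°, with the outermost helices possibly supporting only a backbone trace. I'd fit the same residue ranges in both models and stop the pore-helix fit before the kink leading into the cage.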